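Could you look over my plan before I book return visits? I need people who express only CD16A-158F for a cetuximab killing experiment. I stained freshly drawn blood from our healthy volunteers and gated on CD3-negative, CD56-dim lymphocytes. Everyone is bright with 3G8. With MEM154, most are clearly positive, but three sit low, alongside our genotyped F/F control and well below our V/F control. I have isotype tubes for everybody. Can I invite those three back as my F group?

Yes, your results support inviting them. Weak MEM154 becomes misleading on engineered cells such as NK-92 transfectants, which can stain poorly despite expressing V, probably because they display much less receptor than primary cells. Such lines need their variant assigned by sequence. You measured NK cells in fresh blood, where CD16A is abundant and MEM154 is a useful typing reagent. Your controls are also the same kind of cell as your unknowns.

I would finish the screen in the normal way:

1. Apply the same NK gate to everyone, so that other CD16-bearing cells stay out of the comparison.
2. For each clone, divide the geometric mean fluorescence by that of the corresponding isotype tube.
3. Use the bright 3G8 signal to document expression, and compare MEM154 with your two genotyped controls.
4. Record the three volunteers who match the F/F control as F/F by phenotype, and the clearly positive volunteers as V carriers.

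Then book the visits. Your V/F control already shows that the stain detects V on these cells, even from one allele.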